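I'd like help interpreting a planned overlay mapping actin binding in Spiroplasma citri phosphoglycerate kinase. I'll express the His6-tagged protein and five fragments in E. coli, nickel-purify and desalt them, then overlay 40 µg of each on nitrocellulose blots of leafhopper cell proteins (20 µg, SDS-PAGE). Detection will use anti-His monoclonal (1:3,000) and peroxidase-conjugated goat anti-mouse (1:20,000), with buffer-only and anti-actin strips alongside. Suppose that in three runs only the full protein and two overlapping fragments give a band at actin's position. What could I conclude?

I first ask what has to happen for a band to appear. Something in the overlay must stick to a blotted protein and then be recognized by anti-His. A blank buffer-only strip rules out the antibodies binding directly to a leafhopper protein at that position.

Could E. coli proteins carried through nickel purification be responsible? Histidine-rich contaminants do copurify, and some react with anti-His antibodies. But one would have to be recognized by this monoclonal, bind at actin's position, and occur in the full-length preparation and exactly two overlapping fragments while being absent from the other three. All six share a host and purification method, so the negative fragments are good controls for both contaminants and the tag. A reproducible pattern that follows the PGK sequence makes this explanation unlikely.

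Next I wonder whether the target is really actin, since other proteins migrate near 42 kDa. The anti-actin strip establishes position rather than identity. Still, actin is a very abundant protein there and is the likeliest partner, and an overlay on purified actin would confirm it.

Finally, a negative fragment might have misfolded or lost part of a binding surface. Equal masses give the fragments a molar excess over the full protein, so underdosing is unlikely if they are intact and soluble. Misfolding could hide an additional contact, but would not undo the positive results.

I would conclude that PGK binds a leafhopper protein comigrating with actin, very probably actin itself, and that each of the two fragments is sufficient for binding in this assay. Their shared sequence is the likeliest binding region, narrowed further by any parts also present in negative fragments. This applies to denatured, blotted protein, so binding to native actin remains to be shown. Testing the overlap alone, and deleting it from the full protein, would establish whether it is sufficient and necessary.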